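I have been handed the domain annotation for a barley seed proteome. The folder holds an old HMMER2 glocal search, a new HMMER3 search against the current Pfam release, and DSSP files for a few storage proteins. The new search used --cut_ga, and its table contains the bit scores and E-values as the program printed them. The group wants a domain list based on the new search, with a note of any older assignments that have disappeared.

Do I need to set any thresholds myself? I would if the alignments had been rescored on fold-critical residues alone. After that operation, reported wrong-superfamily hits tend to look more significant under HMMER3 local than under HMMER2 glocal. Each program then needs its own empirical cutoff, with HMMER3's perhaps 100 to 1,000 times stricter.

But these are the scores as printed. Nobody has split them into core and remnant sums, and the DSSP files never entered the calculation. Pfam's gathering thresholds were curated for exactly these ordinary scores. Tightening them on account of a rescoring that never happened would cost me real domains.

So I will do the routine job. I will confirm the Pfam release in the log, keep the hits that passed the gathering thresholds, and resolve overlaps within each clan in favour of the best hit. Then I will match old and new assignments by protein, family accession and coordinates. For each vanished assignment, I will check whether the family has been retired, merged or rebuilt.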